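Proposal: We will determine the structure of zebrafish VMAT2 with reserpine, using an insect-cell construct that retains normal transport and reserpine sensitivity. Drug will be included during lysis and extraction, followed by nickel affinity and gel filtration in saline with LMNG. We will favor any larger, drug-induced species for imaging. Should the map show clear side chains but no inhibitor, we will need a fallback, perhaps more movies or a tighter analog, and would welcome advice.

Review: One might first ask whether the fish construct recognizes reserpine, but its normal sensitivity answers that.

My concern is the distance between the last addition of ligand and the measurement. Tight binding in a functioning membrane is being trusted across solubilization and two columns, where the same kinetics may not apply. If the particles are empty, more movies will only sharpen an empty pocket, and you could abandon a perfectly good inhibitor.

Mammalian VMAT2 from yeast can lack reserpine after this sort of preparation, despite the drug's reputation for never letting go. No one knows why, and outcomes in other laboratories are mixed, so treat it as a possibility to check in your system. Selecting the larger species won't guarantee bound protein or an oligomer either, because early reserpine can promote capture of a host complex with the site still unfilled at the end.

I would make the first fallback a change of timing. Incubate the purified material with 100 µM reserpine, in molar excess, for two hours on ice. There is no need to begin by rebuilding a proton gradient, since the mammalian protein can bind without one. Identify any large species by gel and a mass spectrometry search of the insect proteome, and retain early dosing if it supplies a homogeneous particle that aligns well. Freeze grids with and without the late addition from the same batch. If timing is the problem, ligand density should appear only in the redosed sample.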